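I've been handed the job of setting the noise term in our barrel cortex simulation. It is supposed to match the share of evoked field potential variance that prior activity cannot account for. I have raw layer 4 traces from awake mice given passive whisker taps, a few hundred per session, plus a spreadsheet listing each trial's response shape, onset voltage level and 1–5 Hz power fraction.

These mice were awake, yet that column uses a band from anesthesia. It could hide a third of the predictable variance, which I'd then simulate as noise. A fancier model won't restore it.

I'll return to the two seconds before each tap and recompute band power over 1–50 Hz power, varying the lower edge from 1 Hz and the upper from 5 through at least 40 Hz. Keeping level as the other predictor, I'll cross-validate the band per session, then base the noise on errors in an untouched 30% of trials.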